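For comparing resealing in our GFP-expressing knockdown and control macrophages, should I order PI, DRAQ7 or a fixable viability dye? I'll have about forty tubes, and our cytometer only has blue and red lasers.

Order a far-red fixable viability dye. It uses your red laser, stays clear of GFP, and lets you stop all forty tubes at matched recovery times, so they don't change in the queue.

After recovery, wash in cold, protein-free PBS containing calcium, stain at about 1:1,000 for 20 to 30 minutes on ice, wash, and fix in 2% methanol-free formaldehyde for 15 minutes. Include uninjured and calcium-free injury controls.

The others suit different circumstances:

- DRAQ7 is better for minute-by-minute kinetics, provided you stagger the tubes and read them live.
- PI is cheapest and works with your blue laser, but needs compensation against GFP.

Use polypropylene tubes to limit macrophage sticking, and keep EDTA out until after fixation, because resealing needs calcium.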